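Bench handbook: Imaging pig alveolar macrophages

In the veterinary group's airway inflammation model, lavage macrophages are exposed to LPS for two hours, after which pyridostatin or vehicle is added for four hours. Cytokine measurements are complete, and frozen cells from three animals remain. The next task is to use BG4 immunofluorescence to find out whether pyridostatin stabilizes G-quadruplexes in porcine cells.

The detail that matters is that LPS comes first. Prior stimulation can prevent pyridostatin from raising BG4 staining, so slides that follow the airway protocol could wrongly suggest that the compound fails in pigs.

1. Reserve unstimulated cells from every animal and give them pyridostatin or vehicle. This pair decides the question because it is free of interference from added LPS.
2. Use the model's dose for four hours, having confirmed survival with LPS present. Testing the ligand alone can underestimate toxicity.
3. In the pilot, also stain LPS followed by vehicle and LPS followed by pyridostatin. Knowledge of the interference rests on a single mouse line, so pig cells need their own check.
4. Calculate each animal's ratio of mean nuclear BG4 intensity, ligand alone over vehicle alone. Pairing accounts for differing baselines, and three ratios above one support stabilization even if the stimulated pair is flat.
5. If you need raised signal in stimulated cells, try four hours of ligand before LPS, with matched vehicle. Remeasure cytokines, because the schedule has changed.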